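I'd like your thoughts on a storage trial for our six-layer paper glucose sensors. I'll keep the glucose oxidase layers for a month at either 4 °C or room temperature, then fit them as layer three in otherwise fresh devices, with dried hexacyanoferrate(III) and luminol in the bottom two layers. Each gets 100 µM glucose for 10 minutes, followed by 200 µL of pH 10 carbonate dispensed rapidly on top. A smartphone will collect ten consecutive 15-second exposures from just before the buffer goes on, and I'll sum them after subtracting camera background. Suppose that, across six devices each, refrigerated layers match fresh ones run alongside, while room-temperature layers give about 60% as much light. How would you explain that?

Your comparison isolates the stored layer well, since the luminol and hexacyanoferrate are fresh and the refrigerated layers show that a month's storage and reassembly need not cost any signal. The question is whether the warmer layers make less peroxide or merely deliver it differently.

Summing light over a fixed window works most simply in a mixed solution, where everything meets at once. Paper has to wet, dissolve its reagents and carry peroxide downwards, so an aged layer that wetted slowly could push emission beyond your 150 seconds. To explain this result, however, it would have to move an extra 40% of the light out of the recording. You are driving 200 µL through a thin stack, with the enzyme layer already wetted by the sample ten minutes earlier. Transit should take seconds, and the luminol reaction with hexacyanoferrate is fast. Any tail from dissolving the fresh bottom layers is shared by all groups. That makes delayed emission unlikely, and your ten frames will show it directly: a similar time course at lower height means less light was produced.

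The other assumption borrowed from solution assays is that signal tracks enzyme activity. That holds while only a small fraction of the substrate is converted. With a generous enzyme loading and ten minutes to react, your assay may approach completion, so considerable activity could disappear before the light falls. This affects the size of the inferred loss, but not its direction.

The likeliest explanation is that dried glucose oxidase partly inactivates at room temperature, probably helped by residual or absorbed moisture, and so makes less peroxide in ten minutes. Report that these layers retain about 60% of the sensor response, bearing in mind that the remaining enzyme activity could be lower. Store them sealed and dry at 4 °C, which preserved the response for the month tested.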